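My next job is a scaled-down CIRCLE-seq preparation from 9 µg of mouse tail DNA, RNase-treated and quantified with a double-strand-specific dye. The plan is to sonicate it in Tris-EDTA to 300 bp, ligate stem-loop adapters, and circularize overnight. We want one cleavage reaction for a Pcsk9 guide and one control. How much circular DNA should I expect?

RNA inflating the starting concentration would be most people's first thought, but the RNase and the dye take care of that. I'm less comfortable with forecasting by simple proportion. It carries over a percentage as though it were a property of the whole assay, when a single handling step may largely set it.

Proportion gives me 1% of 9 µg, or 90 ng, and sonication can deliver much less even when the size looks right. Possibly it damages ends, which would count twice because each molecule needs two adapters. So I expect to miss the 500 ng we need, use up the sample, and be tempted to blame the biopsy.

That shortfall isn't built into CIRCLE-seq. Enzymatic fragmentation can return roughly 7%, or about 630 ng here, although the evidence is too sparse for me to promise it. I'll try that before anyone cuts more tail. First I'll move the DNA into EDTA-free buffer so the enzymes can work. Using spare DNA extracted the same way, I'll find the digestion time for 300 bp and make circles from 4 µg. That recovery becomes my forecast, and about 6% or better means the biopsy is enough.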